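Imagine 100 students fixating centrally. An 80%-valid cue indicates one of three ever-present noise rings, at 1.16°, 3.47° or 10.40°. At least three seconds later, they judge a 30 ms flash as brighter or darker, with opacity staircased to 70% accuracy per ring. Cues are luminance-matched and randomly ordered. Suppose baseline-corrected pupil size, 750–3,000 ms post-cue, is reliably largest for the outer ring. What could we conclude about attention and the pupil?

The timing works in your favour. Pupil responses begin within roughly 250 ms and peak around one second, so your window captures sustained attention while ending before the flash can contribute. Some cue response will linger, but luminance matching, constant rings and random order give it little reason to favour one ring.

Effort is the main competitor, since equal accuracy need not feel equally hard. Large differences in mental load change diameter by roughly 0.1–0.5 mm, whereas I would expect your effect to be hundredths of a millimetre. Effort could therefore contribute, but it would have to be consistently greater for the outer ring despite all three producing 30% errors. Staircasing removes the obvious cause of that imbalance. It would fail if outer-ring opacity reached its ceiling, but peripheral vision detects brief luminance changes well at 10°, and the final opacities and accuracies will confirm convergence.

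You could reasonably conclude that covertly attending farther into the periphery enlarges the pupil, relative to attending centrally, before the target appears and at matched performance. This fits an effect of attentional breadth, although ring size and eccentricity vary together. It does not show that the dilation itself improves peripheral vision.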